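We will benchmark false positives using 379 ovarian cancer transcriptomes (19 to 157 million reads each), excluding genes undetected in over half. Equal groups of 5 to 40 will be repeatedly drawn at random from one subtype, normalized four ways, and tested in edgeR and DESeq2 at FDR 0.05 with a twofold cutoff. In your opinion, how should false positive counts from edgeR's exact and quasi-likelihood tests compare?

Random groups from one subtype have no systematic difference, so every discovery counts as false. A calibrated test at FDR 0.05 would return no genes in at least about 95% of draws. In practice, these tests respond to count differences larger than the fitted negative binomial variance allows, and a few tumours with amplifications or unusual stromal content can supply them. Such outliers often pass a twofold cutoff too.

The exact test treats its estimated dispersion as known. The quasi-likelihood F-test carries uncertainty in gene-specific variability into a heavier-tailed reference distribution, making very small P values harder to reach, particularly with few samples.

Sequencing depth could conceivably drive the comparison, given its eightfold range. However, depth is randomized between groups, both tests account for library size, and both receive identical draws. For a gene with 50 counts, Poisson sampling adds 0.02 to the squared coefficient of variation, against roughly 0.2 to 0.5 from tumour biology. Depth therefore matters mainly for sparse genes, the worst of which are filtered out. Much shallower libraries could change the totals, but a reversed ranking is unlikely at 19 million reads or more.

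The exact test should generally give more false positives than the quasi-likelihood test, most clearly at about 5 to 15 samples per group and under all four normalizations. The relative gap should narrow towards 40 as dispersions become better estimated. Neither test is guaranteed to meet the nominal error rate, because both remain sensitive to outlying tumours.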